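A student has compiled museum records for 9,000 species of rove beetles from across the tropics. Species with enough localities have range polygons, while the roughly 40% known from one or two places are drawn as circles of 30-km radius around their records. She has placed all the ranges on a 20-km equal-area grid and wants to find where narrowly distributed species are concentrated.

**1. How do so many tiny ranges arise?**

Collectors visit few places, so even a fairly widespread beetle may be caught only once. Its circle usually understates its range. The usual rarity weight, one divided by range area A, then turns collecting sites into apparent hotspots.

**2. What should she calculate?**

She should keep every species, weight each by 1/(A + c) with c initially 60,000 km², and sum within cells. The constant is about twenty circle areas because it must reach the range sizes these beetles might really have. A single-record species then counts 2.5 times as much as one covering 100,000 km², instead of 35 times. Flooring A at two circles would still leave 18 times.

**3. How does she settle on c?**

The starting value has not been validated against true ranges. She should map the top 10% of land at c = 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², take the smallest value at which isolated specks largely fade while well-documented small centers persist, and report which centers depend on that choice.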